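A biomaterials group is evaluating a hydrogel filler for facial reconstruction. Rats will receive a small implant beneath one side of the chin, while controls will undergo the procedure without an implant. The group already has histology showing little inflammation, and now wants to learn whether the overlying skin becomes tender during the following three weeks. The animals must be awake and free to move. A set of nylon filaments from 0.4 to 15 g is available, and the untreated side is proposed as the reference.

The design follows from three properties of the measurement.

First, withdrawal is readable only when the animal is not chasing the probe. Give each rat about 12 days of practice standing up and nibbling a hand-held sweet biscuit without pause, which presents the chin. Take the biscuit away at any snatch, because snatching looks like withdrawal.

Second, a threshold can be located only between forces that do and do not evoke a response. In feeding rats it typically lies around 16–32 g. A drop from 30 to 18 g would therefore be largely invisible to the available set. Use 1.6, 2, 4, 8, 15, 26, 33 and 40 g instead.

After an ethically approved overnight fast, test in the home cage, then provide the normal meal. Keep the fast and biscuit identical across sessions. Begin with 8 g, perpendicular to the skin and away from the midline, just bending the filament. A flinch or quick retreat sends you one step lighter. No reaction, or leisurely turning and sniffing, sends you one step heavier. Repeat ambiguous touches and gather six responses around the crossover on each side. Record a flagged 40 g if nothing works.

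Response probability rises with log force, and these filaments average 0.20 log units apart. Fit P(response) = Φ((log10 force − m)/0.20), where Φ is the cumulative normal. The threshold is 10^m grams.

Third, a gap between sides can open from either end. Following nerve constriction, the untouched side can become much less responsive, making a stable operated side look tender. Take three baselines per side, skip the day after surgery, and infer tenderness only if the implanted side falls from its baseline more than in controls.

This procedure rests on limited nerve injury work in male rats and is unvalidated for fillers. Confirm that baselines lie within range, plot the untreated side separately, and check that implants do not reduce eating.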